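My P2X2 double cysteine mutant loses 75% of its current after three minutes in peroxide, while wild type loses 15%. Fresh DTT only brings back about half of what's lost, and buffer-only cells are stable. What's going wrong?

Most likely, peroxide is both forming your bridge and causing oxidation that DTT can't reverse. In order, I'd consider:

1. Unpaired cysteines are overoxidized, with methionine oxidation perhaps explaining the wild-type loss. Try 1 µM copper sulfate for 40 seconds, which may link your pair without that damage. Check wild type first and wash well, because copper potentiates P2X2. Otherwise, try 0.1 to 0.3 mM peroxide for a minute, or 10 µM copper with 30 µM phenanthroline.
2. DTT reaches the bridge poorly. Try 10 mM for ten minutes at pH 8 with brief ATP pulses, treating wild type identically.

To distinguish them, vary each exposure separately. Worse recovery after longer peroxide suggests damage, while better recovery after longer DTT suggests poor access. Test both single mutants too. Extra loss there that resists DTT signals a side reaction, so normalizing to wild type alone would overstate your bridge's effect. If recovery stays poor, try reversible bridging with 20 µM cadmium.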